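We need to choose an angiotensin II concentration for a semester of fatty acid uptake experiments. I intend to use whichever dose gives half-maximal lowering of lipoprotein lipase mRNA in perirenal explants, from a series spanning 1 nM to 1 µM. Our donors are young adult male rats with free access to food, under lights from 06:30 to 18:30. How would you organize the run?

Most people would dissect fed rats around 09:00, but that untested hour is near an unresponsive time, and a flat curve yields no half-maximal dose. Start at 12:30, six hours after lights-on, with food still present, and spread each rat's fat across vehicle and all doses. Even with feeding, suppression depends on collection time, apparently following phospholipase C β4 levels. It is present at six and twelve hours after lights-on and undetectable at lights-on and mid-dark. This pattern is only coarsely mapped, so try your top dose on 06:30 and 12:30 tissue first.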